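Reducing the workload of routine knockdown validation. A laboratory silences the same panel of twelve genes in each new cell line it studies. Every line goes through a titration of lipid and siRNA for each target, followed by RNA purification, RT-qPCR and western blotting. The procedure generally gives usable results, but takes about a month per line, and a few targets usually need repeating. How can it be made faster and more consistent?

Optimise delivery once per line instead of once per target, since uptake depends mainly on the cells while siRNA potency largely carries over. In a 96-well plate, test three lipid doses at two cell densities with 10 nM of one housekeeping siRNA. Choose the gentlest condition giving at least 80% knockdown.

Check all twelve targets' raw Ct values in untreated cells too. Cancer lines can lack even widely expressed genes, and knockdown measured near background can look like failed transfection. Drop any that a western also fails to detect.

Then reverse transfect the remaining panel and non-targeting controls in plates prespotted with validated siRNAs and frozen in batches. Run RT-qPCR directly from cell lysates at 48 hours, and reserve westerns for stable proteins or key conclusions. This should take one to two weeks.

If the same expressed targets keep failing, replace their siRNAs. If failures vary, standardise passage number and confluence. For lines that resist lipid, move straight to electroporation.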